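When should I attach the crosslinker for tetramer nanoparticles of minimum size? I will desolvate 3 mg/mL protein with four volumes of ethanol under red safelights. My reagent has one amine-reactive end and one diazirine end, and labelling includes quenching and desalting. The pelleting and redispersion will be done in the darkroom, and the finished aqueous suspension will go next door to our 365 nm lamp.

Carrying a linker through an assembly step can be risky, since crowded molecules may be tied together before they can separate. That is probably why DTSSP enlarges a small tetramer's particles during ethanol desolvation, and why it is best added after redispersion when small size matters.

Such bridging requires a linker able to join two proteins while the particles form. Yours has spent its amine-reactive end during labelling, and its diazirine needs ultraviolet light, which it will not see until the particles are back in buffer.

So attach it to the soluble protein beforehand, as usual. Quench, desalt, and add the ethanol at 1 mL/min with stirring. Pellet at 15,000 × g for 15 minutes, sonicate into buffer, and irradiate as the supplier directs.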